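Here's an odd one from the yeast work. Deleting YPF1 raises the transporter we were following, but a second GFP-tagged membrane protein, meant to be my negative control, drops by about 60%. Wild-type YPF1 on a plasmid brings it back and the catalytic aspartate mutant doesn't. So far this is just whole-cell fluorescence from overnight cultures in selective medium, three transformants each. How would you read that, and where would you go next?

It looks like a real effect, probably indirect, since a degradation substrate should rise in the deletion. My first guess is altered nutrient uptake changing expression or turnover as cultures saturate. Competition for ER export or reporter plasmid copy number could also contribute. Less likely, Ypf1 binds and protects the protein, and the aspartate mutation disrupts binding along with cleavage.

1. Repeat in fresh medium at OD600 around 0.5, using flow cytometry with an untagged control. If the drop disappears, suspect culture state.
2. Image the cells and blot for GFP. Vacuolar signal and free GFP suggest degradation, testable by deleting PEP4, while ER retention suggests impaired export.
3. If there is simply less protein, check mRNA and try an integrated reporter.
4. Delete the transporter in the ypf1 strain to see whether its excess causes the drop.
5. If still unexplained, try a PAL-motif mutant, which keeps both aspartates, and compare binding by co-immunoprecipitation. Rescue without transporter cleavage would mean proteolysis isn't required.

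Also confirm that the aspartate mutant is expressed, and choose another negative control.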